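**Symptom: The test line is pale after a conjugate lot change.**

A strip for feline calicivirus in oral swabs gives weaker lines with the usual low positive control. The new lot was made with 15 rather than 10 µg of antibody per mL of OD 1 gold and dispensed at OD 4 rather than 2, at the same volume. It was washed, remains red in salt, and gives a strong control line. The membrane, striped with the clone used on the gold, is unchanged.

**Likely cause:** Both detector settings went up in a test whose two antibodies compete for one epitope. Conjugate may now cover the virus before it reaches the stripe. Washing, salt stability and a good control line do not exclude this, nor does the repeating capsid. Compensating with still more gold could deepen the problem.

**Check:** Hold antigen constant and reduce the conjugate. A recovering line suggests epitope masking. Recovery on diluting the sample instead points to a classical hook or matrix interference.

**Remedy:** Reset coating and OD together.

1. Determine the least antibody that keeps salted OD 1 gold at an A540/A620 close to 3.
2. Make blocked, washed lots at 0.5, 1, 1.5 and 2 times that level, extending past the current coating if needed. Screen their spectra for clumping.
3. Dispense equal volumes of each at OD 0.5, 1, 2, 4, 6 and 8.
4. Run weak and negative swab extracts in duplicate. Retain the most intense stable condition with clear negatives, and look beyond any winning edge.

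**Caution:** The mechanism is inferred, and labs see different trends. Some strips need only OD 0.5, while others benefit up to a background ceiling of 4–6. Verify the correction with replicated serial dilutions.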